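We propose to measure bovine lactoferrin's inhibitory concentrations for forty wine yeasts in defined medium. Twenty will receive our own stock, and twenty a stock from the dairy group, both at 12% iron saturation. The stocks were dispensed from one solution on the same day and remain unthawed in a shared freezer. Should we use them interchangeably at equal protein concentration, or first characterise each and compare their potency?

Review. Changing stocks partway through a panel made me pause, since separately made materials can differ in unlisted components, producing a step that is mistaken for biology. Clotting factor X, for instance, can carry traces of active protease that distort binding measurements, possibly by cleaving its partners. With lactoferrin, matching free iron sites can leave intact protein some 16-fold weaker than dairy powder, probably owing to fragments in the latter. Two products would call for fragment profiles and separate tests of source and iron status.

That problem requires a difference in manufacture or handling, and these stocks have none. They are one solution, stored alike, so whatever fragments one contains, the other does too.

Take the first option. Use the same twofold dilution series, medium and endpoint throughout, include the normal growth and sterility controls, and analyse all forty strains as one panel.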